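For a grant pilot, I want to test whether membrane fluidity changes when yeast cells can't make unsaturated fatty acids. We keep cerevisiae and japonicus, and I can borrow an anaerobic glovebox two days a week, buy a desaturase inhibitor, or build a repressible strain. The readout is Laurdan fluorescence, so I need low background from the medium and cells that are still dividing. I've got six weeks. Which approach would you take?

I'd use japonicus in the glovebox. Desaturation needs oxygen, and japonicus keeps dividing anaerobically without fatty acid supplements, so you can start immediately.

- Use filter-sterilised EMM, which fluoresces much less than YES. It can support anaerobic growth at 37 °C, but results vary between labs, so pilot it at your temperature alongside YES. Deoxygenate medium and plastics beforehand, and use sealed Hungate tubes between glovebox days.
- If EMM fails, use YNB without amino acids, plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM Na2HPO4, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. Check its background fluorescence.
- Inoculate from an anaerobic preculture in the same medium, allowing at least five doublings to dilute existing lipids, then harvest at OD 0.3 to 0.5 alongside aerobic controls.
- Start with 5 µM Laurdan for 30 minutes, staining and washing anaerobically. Read in sealed cuvettes at growth temperature, exciting at 350 nm, and calculate generalised polarisation from 440 and 490 nm after subtracting unstained cells.
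- Include an oleate rescue, washed out thoroughly, because anoxia also blocks sterol synthesis.

Spend week one on the growth pilot and staining, weeks two to four on three biological replicates, and the rest on fatty acid analysis. Freeze pellets from every run, since japonicus adapts its lipid chain lengths, which could explain a small Laurdan shift.

Tet-repressible OLE1 in cerevisiae is better if you need to isolate the desaturase's role, and is my fallback if oxygen leaks persist. Allow two to three weeks to build it, and measure before division stops. I'd only choose an inhibitor already validated in your species, as many target the mammalian enzyme.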